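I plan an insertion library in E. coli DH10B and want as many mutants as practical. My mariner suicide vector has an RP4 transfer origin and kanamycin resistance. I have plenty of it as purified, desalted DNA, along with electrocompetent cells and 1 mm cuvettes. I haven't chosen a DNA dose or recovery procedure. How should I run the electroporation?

Restriction of incoming DNA is the usual worry, but DH10B lacks the relevant restriction systems.

Your plentiful supply does raise the question of overshooting, since more input sometimes means less product. Chemical labelling of ketones in natural organic matter, for instance, falls off with a large reagent excess, for unknown reasons. With vectors like yours, surplus RP4 donors can kill recipients through repeated mating, unless the delivered DNA supplies the exclusion gene trbK.

That killing requires donor cells with working transfer machinery. You are delivering purified DNA, and a transfer origin alone cannot mate with anything, so trbK would have nothing to prevent.

Use the vector as it is. Pulse about 100 ng per aliquot at your usual settings, add recovery medium immediately, and shake for an hour at 37°C. Plate on kanamycin, and pool enough electroporations to reach your library size.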